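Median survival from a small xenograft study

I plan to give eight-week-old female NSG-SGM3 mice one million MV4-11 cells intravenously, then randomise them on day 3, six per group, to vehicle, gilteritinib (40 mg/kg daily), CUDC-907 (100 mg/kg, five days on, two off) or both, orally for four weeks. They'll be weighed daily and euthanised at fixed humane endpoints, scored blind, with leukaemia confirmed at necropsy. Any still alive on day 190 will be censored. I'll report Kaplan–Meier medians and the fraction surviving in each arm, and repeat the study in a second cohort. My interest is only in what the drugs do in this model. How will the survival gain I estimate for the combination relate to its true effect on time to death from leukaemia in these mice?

Let's put the leukaemia's clock beside the study's. If we assume a rough doubling time of two to three days and a lethal burden near a billion cells, vehicle mice should reach their endpoint in about one to two months, allowing for incomplete engraftment. Dosing ends around day 31. Even one surviving cell needs only about 30 doublings, or 60–90 days, to reach that burden, and we watch for about 160 more days. Growth would have to be about half as fast, from almost nothing, to escape us, so we should catch most relapses.

Could the mice recover immunity and reject the cells in that time? Some scid strains become leaky with age, but these mice also lack the IL-2 receptor common gamma chain, which blocks NK development and makes lymphocyte leakiness negligible. The three human cytokine transgenes don't repair that defect, and MV4-11 cells supply no human immune system. Rejection would have to rescue several of six mice to move a median, which is implausible.

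We should also consider deaths from other causes. The mice are only about eight months old at the end, so age should claim few. Combination toxicity could cause early euthanasia, but daily weights and necropsy let us identify those animals and report them separately from leukaemia deaths.

So we can expect the estimated gain to reflect the combination's true effect on time to the leukaemic endpoint, with no substantial bias in either direction, although six mice per arm makes it imprecise. If more than half the combination arm is alive on day 190, we report the median as not reached, with the gain exceeding 190 days minus the vehicle median. Those survivors can fairly be credited to treatment.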